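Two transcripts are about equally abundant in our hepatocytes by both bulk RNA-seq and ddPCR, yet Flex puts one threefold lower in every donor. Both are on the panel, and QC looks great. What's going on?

The likeliest explanation is that the lower gene has fewer probe pairs working well. Flex usually sums three pairs per gene, but one or two often supply most of the counts, even for abundant transcripts. One working pair versus three could explain your whole difference. That bias repeats in every donor without affecting QC, and with two other methods agreeing, I'd trust their ratio.

I'd check these in order:

- Some pairs may be nearly silent, possibly because of poor binding, ligation or target accessibility. In Cell Ranger's raw_probe_bc_matrix.h5, take each probe's mean across called hepatocytes, including zeros and pooling donors, and divide by its gene's highest probe mean. Treat ratios below 0.2 as weak, trying 0.1 and 0.3 too. Similar counts per working pair in both genes would support this or the next explanation.
- The genes may have different numbers of probe pairs. Look up both in the probe set CSV for your run, including the "included" column, since excluded probes don't contribute to the default filtered counts.
- The probes may miss the main hepatocyte isoform. Compare their positions with your bulk read coverage and ddPCR amplicons. A weak probe over a skipped exon or unused transcript end would point to this.
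- The material may differ. If bulk and ddPCR used tissue or fresh cells while Flex used dissociated cells or nuclei, selective cell loss or RNA localization could shift the ratio. Run ddPCR on an unfixed aliquot of the same suspension to test that.

If you're comparing each gene across donors or treatments, carry on with the default sums, because a constant efficiency difference largely cancels in fold changes. Just allow for more zeros in the weaker gene, and don't interpret its lower percentage of positive cells as biology.

If you need the ratio between the transcripts, report it from ddPCR. You can try dropping weak probes and averaging the rest per cell before normalizing, using one probe list for all donors. This may not improve accuracy, so compare it with ddPCR and keep the sums for count models. For better single-cell detection, spike in custom probe pairs against well-covered exons and validate them in a small pilot. For a direct per-cell comparison, single-molecule FISH is the better fallback.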